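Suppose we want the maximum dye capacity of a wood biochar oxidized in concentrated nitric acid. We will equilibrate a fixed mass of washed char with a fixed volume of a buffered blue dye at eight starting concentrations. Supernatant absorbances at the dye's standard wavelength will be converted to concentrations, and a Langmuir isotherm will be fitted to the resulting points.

Start from the mass balance q = (ci − cf)V/m, where q is uptake, ci and cf are initial and final concentrations, V is volume and m is char mass. Standards give A = kc, but a supernatant gives A = k′cf + B, where B is background and k′ is the dye's response in that liquid.

Nitric-oxidized char can brown the liquid even after washing, making B positive. It can also red-shift some dyes, and at unchanged band height this makes k′ smaller than k. Subtracting a blank removes B, leaving an apparent concentration of (k′/k)cf. Uptake is then overstated by (1 − k′/k)cfV/m, and both axes of the isotherm are wrong.

We therefore need evidence that k′ equals k. Incubate char in dye-free buffer under assay conditions, centrifuge, and confirm the pH. Part of this liquid supplies B. Add known dye to the rest, where no solid remains to adsorb it, and see whether it reads correctly after subtraction. Then compare the corrected spectra of this mixture and the actual supernatants with dye in buffer.

Fit the isotherm if the addition reads correctly and all measurable bands coincide in position and shape. Otherwise, derive no capacity from these absorbances.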